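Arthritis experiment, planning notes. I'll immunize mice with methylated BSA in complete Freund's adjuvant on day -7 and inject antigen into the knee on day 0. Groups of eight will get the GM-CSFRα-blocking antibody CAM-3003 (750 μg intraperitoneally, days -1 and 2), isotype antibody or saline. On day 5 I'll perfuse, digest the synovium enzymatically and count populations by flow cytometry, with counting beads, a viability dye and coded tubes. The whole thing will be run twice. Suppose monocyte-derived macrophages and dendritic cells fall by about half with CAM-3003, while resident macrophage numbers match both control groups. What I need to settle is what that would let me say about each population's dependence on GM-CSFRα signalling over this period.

Unchanged resident numbers are informative only if the antibody reaches the joint. Each dose is roughly 30–40 mg/kg, IgG is absorbed well from the peritoneum and normally persists for days, and inflamed synovium is leaky. With redosing on day 2 and a clear response in neighbouring populations, inadequate exposure is unlikely.

The antibody also carries an Fc region, but the matching isotype and saline groups argue against nonspecific effects of the protein or injection.

Perfusion removes blood monocytes, while digestion can clip markers, kill cells and leave adherent macrophages behind on tissue or plastic. The viability dye excludes those killed, and beads correct for sampled volume but not extraction losses. These losses affect absolute yield, but would have to differ about twofold between treatments, selectively for recruited cells, to create this result. Identical handling makes that unlikely. Bead counts also prevent shifting percentages from masquerading as changes in number.

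The result would show that accumulation of monocyte-derived macrophages and dendritic cells through day 5 depends partly on GM-CSFRα signalling, with blockade halving their numbers, whereas resident macrophage numbers do not detectably require it over this period. It would leave open whether the reduction reflects recruitment, differentiation or survival, directly or indirectly, and whether resident cells use the signal for activation.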